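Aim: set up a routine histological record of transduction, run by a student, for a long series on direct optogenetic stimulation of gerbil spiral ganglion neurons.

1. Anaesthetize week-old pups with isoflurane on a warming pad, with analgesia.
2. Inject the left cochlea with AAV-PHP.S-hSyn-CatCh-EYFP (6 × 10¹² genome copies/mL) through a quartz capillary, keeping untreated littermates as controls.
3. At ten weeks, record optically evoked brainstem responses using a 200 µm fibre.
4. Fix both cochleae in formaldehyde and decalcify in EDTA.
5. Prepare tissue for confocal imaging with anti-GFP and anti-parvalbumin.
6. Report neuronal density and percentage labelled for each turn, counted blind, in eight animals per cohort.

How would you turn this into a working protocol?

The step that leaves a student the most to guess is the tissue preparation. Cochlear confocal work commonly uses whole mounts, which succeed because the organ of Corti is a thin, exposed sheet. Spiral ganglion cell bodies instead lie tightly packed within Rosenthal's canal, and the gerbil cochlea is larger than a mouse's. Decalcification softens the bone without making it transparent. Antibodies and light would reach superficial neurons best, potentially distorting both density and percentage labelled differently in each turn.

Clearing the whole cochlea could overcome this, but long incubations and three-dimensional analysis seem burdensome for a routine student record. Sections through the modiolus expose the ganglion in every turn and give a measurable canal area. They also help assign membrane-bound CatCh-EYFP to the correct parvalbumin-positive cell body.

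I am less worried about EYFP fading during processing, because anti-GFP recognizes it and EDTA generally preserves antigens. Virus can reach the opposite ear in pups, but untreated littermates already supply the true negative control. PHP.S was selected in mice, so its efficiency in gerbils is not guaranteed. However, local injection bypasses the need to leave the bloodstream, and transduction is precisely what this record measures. But is the ganglion the only place where transduction matters? The injection also exposes immature inner hair cells to concentrated virus, and hSyn favours neurons without guaranteeing silence elsewhere. These animals are not deafened, so hair cells carrying CatCh could respond to light and drive the nerve through their synapses. A series on direct stimulation needs to record that possibility. Thin mid-modiolar sections would do it poorly, because they cross the hair cell row and catch only a few cells per turn. Thick slices perpendicular to the modiolus keep a stretch of the row beside its neurons, while still opening the canal to antibodies.

I would therefore specify step 5 as vibratome sections of about 220 µm in that plane, one per turn, with three days in primaries, two in secondaries and clearing to limit depth bias. Parvalbumin also marks inner hair cells, which their position identifies. I would then extend step 6 to density and percentage GFP-positive for both cell types in every animal, with untreated littermates as the reference.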